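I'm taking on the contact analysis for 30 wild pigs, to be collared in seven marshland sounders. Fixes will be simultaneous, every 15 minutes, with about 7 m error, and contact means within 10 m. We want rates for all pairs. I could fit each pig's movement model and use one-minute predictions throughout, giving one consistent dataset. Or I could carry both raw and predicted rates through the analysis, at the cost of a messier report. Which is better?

The familiar worry is that the fixes are too sparse to interpolate, but 15 minutes is comfortably inside the rough half-hour guide.

My concern is that individuals who move together will be modelled as though each were alone. A dependence left out of a model needn't survive in its output. Each estimate wanders a little from its data, and if success is defined by a margin similar to that wandering, events that were actually recorded can drop out.

For pigs in different sounders this costs little, and the predictions should expose meetings that fell between fixes. For sounder-mates, with contacts all day long, the cost can exceed the benefit. Their rates can fall, probably because the smoothed tracks sit a few metres further apart than the fixes did. With predictions alone I would never see it, and might understate the strongest links while believing that I had improved them all.

I'll carry both. First I'll collapse the predictions to 15-minute windows, since minute totals would look larger merely by having more steps. Any close minute will count, though consecutive predictions are too correlated for that to ensure recovery. Next I'll compare daily rates pair by pair, sorting gains and losses by whether the pigs share a sounder. Rare links will come from the interpolation, and where group-mates lose observed contacts, I'll print their raw rates next to the predicted ones.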